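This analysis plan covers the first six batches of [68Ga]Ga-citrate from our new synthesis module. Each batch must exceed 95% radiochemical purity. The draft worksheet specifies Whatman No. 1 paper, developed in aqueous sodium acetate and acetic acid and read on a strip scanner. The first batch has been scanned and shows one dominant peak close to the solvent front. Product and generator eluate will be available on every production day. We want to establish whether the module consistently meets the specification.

Purity will be determined on iTLC-SG, which replaces the paper in the worksheet. In aqueous acetate on paper, free 68Ga can divide into peaks near Rf 0.2 and 0.95. The latter lies under the product, where no choice of integration limits can exclude it. The existing scan may therefore overstate purity and will not count as a pass. On iTLC-SG, we expect free gallium near 0.1 and product near 0.9.

**Mobile phase.** We will prepare 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.

**Controls.** Findings vary between laboratories, so the analyst must first run eluate and product on separate strips from our own stock. Eluate must give a single peak near the origin and nothing in the product region. An additional eluate spot on paper will show whether splitting occurs here. If the iTLC-SG controls fail, we will repeat them on iTLC-SG in methanol/acetic acid (9:1).

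**Measurement.** Samples and controls will be handled identically, starting with 3 µL spots and a 9 cm run. Scans will be divided at the baseline between the control peaks, around Rf 0.5, and corrected for background and decay. Purity (%) will be 100 × product counts / total strip counts.

**Colloid.** Each batch will also be run on iTLC-SG in acid-citrate-dextrose solution A. Both product and free gallium reach the front, so this strip measures only colloid, calculated as 100 × origin counts / total strip counts. Colloid should already be included at the acetate origin and will not be deducted again.

**Recovery and acceptance.** We will check recovery near the limit by adding eluate to product. Because excess citrate may bind the added gallium, low recovery alone will not be taken as failed separation. A batch will pass only if its controls are satisfactory and its iTLC-SG purity exceeds 95%.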